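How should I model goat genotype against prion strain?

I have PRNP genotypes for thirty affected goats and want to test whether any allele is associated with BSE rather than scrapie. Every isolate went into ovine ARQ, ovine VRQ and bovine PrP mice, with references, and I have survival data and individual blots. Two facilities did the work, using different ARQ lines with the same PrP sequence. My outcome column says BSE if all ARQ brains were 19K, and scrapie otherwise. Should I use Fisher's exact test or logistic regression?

Best answer: Genuine goat BSE can produce 21K in some recipient mice, and uniform 19K in one ARQ line does not predict another line's behaviour. Your rule could therefore label the same isolate differently at the two facilities. Scrapie can also produce 19K. Rebuild the outcome column before choosing a test.

For each isolate and line, drop negatives lost before day 100. Multiply the fraction positive by a score for the positives' mean survival: 1.00 under 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 beyond that. Mark an isolate BSE-like if its VRQ value is below both its ARQ and bovine values.

Then compare the individual blots with each line's own references. In bovine PrP mice, mostly diglycosylated 19K supports BSE, whereas much less glycosylated 19K suggests scrapie. Assign scrapie only when profile and blots agree, and code conflicts or generally poor transmission as inconclusive.

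The supporting evidence is slim, so confirm the ranking with both facilities' references. If any BSE-like cases remain, Fisher's test suits small counts.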